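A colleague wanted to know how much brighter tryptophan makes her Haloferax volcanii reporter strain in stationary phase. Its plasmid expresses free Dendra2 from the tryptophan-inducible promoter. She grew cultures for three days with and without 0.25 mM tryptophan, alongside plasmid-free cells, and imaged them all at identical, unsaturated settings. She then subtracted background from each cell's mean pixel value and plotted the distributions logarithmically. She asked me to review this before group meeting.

Her approach is sound. Extra care is needed when stationary cells express a stable, polymerizing fusion. Leakage can then produce several small spots that clear on regrowth, while continuous induction produces one persistent, probably aggregated focus about ten times brighter, so counting positive cells hides the difference. Free Dendra2 has no polymerizing partner, and she is already measuring brightness directly. She needs no spot classification or regrowth series. She should compare the two distributions against the plasmid-free cells and present her plot as planned.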